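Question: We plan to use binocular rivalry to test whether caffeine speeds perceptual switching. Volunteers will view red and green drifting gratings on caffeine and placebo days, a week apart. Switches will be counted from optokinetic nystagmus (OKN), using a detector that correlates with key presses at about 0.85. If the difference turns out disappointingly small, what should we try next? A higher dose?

Best answer: Your effect is a difference between automated counts, and the counter's only credential is a correlation. Any counter that misses a share of real events while adding a steady trickle of false ones pulls high and low rates together, yet can still correlate well with the truth.

On limited evidence, OKN detection behaves this way, probably for that reason. It tends to overcount slow switching and undercount fast switching, so an effective dose could look feeble.

Calibrate before changing the dose. Under both treatments, record slow and fast switchers during reported rivalry and during replay with physical reversals. Plot OKN rate against reference rate. The slope estimates the fraction detected, h, and the intercept estimates false detections per minute, f. Check the slope against replay, since noisy key presses also flatten it.

If h, f, blinks and tracking loss match across treatments, divide the measured difference by h. Otherwise, correct each treatment separately by subtracting its f and dividing by its h. Report raw and corrected effects, and leave the smoothing filter alone unless misses prove to cluster among closely spaced switches.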